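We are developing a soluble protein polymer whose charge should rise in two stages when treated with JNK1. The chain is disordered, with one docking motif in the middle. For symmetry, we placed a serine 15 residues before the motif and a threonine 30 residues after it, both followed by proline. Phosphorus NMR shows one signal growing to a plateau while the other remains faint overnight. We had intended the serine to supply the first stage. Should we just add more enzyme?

Your serine lies on the N-terminal side of the docking motif. JNK1 handles such sites very poorly, probably because the chain has to double back into the active site. The faint signal is therefore likely to be the serine, despite its proximity, and an alanine mutant will confirm that. Extra enzyme would speed up both sites without correcting their order.

Rebuild the polymer with both sites about 13 to 43 residues after the motif. The exact spacing in that window makes little difference, so choose it to suit the material. Get your two stages from the residues instead, using serine for the first and threonine for the second. Keep the prolines and use the same flanks, since a better context can push threonine into the lead.

Fit both signals, as occupancies, to p(t) = 1 − exp(−kt). A rate ratio near ten gives fairly distinct stages, while a ratio of two gives heavy overlap.

Experience in other labs is mixed and polymers may differ, so swap the two acceptors and check that the order follows them.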